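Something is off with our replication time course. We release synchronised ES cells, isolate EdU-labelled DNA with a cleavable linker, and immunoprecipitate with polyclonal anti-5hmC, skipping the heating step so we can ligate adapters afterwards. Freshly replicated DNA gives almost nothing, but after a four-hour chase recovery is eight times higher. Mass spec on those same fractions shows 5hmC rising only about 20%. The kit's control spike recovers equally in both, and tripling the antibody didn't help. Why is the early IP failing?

Your antibody is probably missing 5hmC paired with unmodified C. After replication, parental 5hmC faces an unmodified new strand, which can gain 5mC during the chase. Some polyclonals bind 5hmC/5mC and 5hmC/5hmC CpGs but barely bind 5hmC/C, even at high concentration, so recovery can jump with little extra 5hmC. Neither a heavily modified spike nor a 5mC-only control would reveal this.

Ligate adapters first, then heat at 95°C for ten minutes to separate the strands, snap-chill, immunoprecipitate and amplify. Your antibody's preference may differ, so test by qPCR on heated and unheated aliquots of both fractions, with IgG controls. The gap should largely close with heating.

If it persists, check that DNA inputs and fragment sizes match, then try glucosylation-based chemical capture, blocking leftover EdU alkynes first.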